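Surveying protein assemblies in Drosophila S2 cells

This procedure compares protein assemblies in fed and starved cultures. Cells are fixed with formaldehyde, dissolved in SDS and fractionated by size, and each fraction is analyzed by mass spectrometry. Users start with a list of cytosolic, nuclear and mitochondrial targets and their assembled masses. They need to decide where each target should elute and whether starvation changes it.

Most people first optimize fixation on tubulin and GAPDH, then assign fractions by assembled mass. That validates only the cytosol.

1. Include a known complex from every target compartment in the formaldehyde titration. This matters most, because the small mitoribosomal subunit and matrix-facing Complex I can dissociate in SDS even after 6% for 30 minutes. The evidence is narrow and comes from human cells, so check it in flies.
2. Extract in 4% SDS at 37 °C or below, saving the 95 °C reversal for collected fractions, because heat undoes the links.
3. Run and calibrate in 0.2% SDS, since unfolding alters apparent size.
4. Calculate apparent mass divided by monomer mass. Omit void peaks and ratios of about two or less from interaction prediction, as neither reliably indicates a complex.
5. Read subunit correlations alongside peak positions, because free proteins of similar size travel together.
6. Separate native extracts from both cultures. If a complex survives only natively, it probably lacked crosslinks, so judge its response to starvation from the native profiles.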